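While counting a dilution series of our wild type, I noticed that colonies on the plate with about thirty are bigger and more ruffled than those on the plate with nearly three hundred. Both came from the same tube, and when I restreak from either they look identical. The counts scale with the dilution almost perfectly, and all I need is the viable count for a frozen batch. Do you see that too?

Yes, that is normal for yeast, and your count is fine. Colonies on a sparse plate each get more nutrients, so they grow larger and for longer, and ruffling develops as they expand. At nearly three hundred per plate, they run short before much structure appears. The identical restreaks show that the difference is not inherited, and counts that scale with dilution show that crowding is not hiding colonies.

To get the figure for your batch:

1. Use both plates, counting every colony regardless of size or shape. The fuller plate is the more precise, with a sampling error of about 6%, compared with about 18% for thirty colonies.
2. Add the counts and divide by the total volume of original stock plated. For example, if 0.1 ml each of the 1:10,000 and 1:100,000 dilutions gave 290 and 30 colonies, that is 320 colonies from 0.000011 ml, or about 29 million CFU per ml.
3. Record the result to two significant figures as CFU per ml, since cells that stick together give a single colony.

If this tube was sampled before freezing, plate a thawed vial too, because some cells will die in the process. If it was already a thawed vial, you have your number and can label the batch.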